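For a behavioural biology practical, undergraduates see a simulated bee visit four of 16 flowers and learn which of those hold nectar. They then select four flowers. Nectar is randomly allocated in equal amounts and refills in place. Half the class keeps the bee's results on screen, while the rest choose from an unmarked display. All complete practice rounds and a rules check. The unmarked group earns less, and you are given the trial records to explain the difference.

**Question 1. Why can't the difference in earnings simply be reported as forgetting?**

Taking the results away may change what some students attempt. Even with practice and a good grasp of the rules, a minority may retrace the bee's entire set of visits, dry flowers and all. Those students have retained every location. Once they are averaged with their classmates, however, the whole group merely looks somewhat forgetful. Each student's strategy must therefore be identified first.

**Question 2. How would you identify those strategies?**

Verify that both groups saw matching mixtures of zero to four successful visits, since unsuccessful bees reveal copying best. Tally nectar flowers omitted (M) and dry flowers repeated (F), and plot individual rates to find any subgroup.

Next, score exact copying on trials with at least one dry visit, and total avoidance on trials with at least one successful visit. A student who reaches 50% on either measure is habitual. Check that boundary against the distribution, try others, and compare the groups' shares of habitual students.

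Two checks support the labels. A student who recalls only the h successes and guesses the rest of k picks among N flowers matches with probability 1/C(N−h, k−h), C being the number of combinations. With one success here, that is just 1/455. Also, plotting errors against bee success should show copiers doing worst after poor demonstrations and perfectly after flawless ones, where students who forget successes still make omissions.

**Question 3. What can you then conclude?**

Work out expected rewards forgone, (1−p)M + pF, taking p as the nectar probability of an unvisited flower. Compare groups using all students, then omitting habitual copiers. If most of the gap goes, it is concentrated in that minority. This is only a description, because the display helps determine who copies. Copiers might be economising on effort, treating the game as a recall test or forgetting outcomes. To find out, ask about their aims and quiz locations and outcomes separately.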